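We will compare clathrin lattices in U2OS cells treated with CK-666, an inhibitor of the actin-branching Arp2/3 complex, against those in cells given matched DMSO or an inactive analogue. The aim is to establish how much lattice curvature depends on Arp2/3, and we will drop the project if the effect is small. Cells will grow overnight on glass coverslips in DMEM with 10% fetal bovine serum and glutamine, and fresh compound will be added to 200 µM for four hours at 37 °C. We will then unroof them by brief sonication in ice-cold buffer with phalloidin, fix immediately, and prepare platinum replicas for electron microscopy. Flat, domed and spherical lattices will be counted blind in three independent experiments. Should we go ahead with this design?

Because a small effect would end the project, what matters most is whether you could see little change even if Arp2/3 were important. Unroofing can tear away deeply curved pits, and cold can disturb the cytoskeleton. However, the exposure is brief, phalloidin stabilises actin, fixation is immediate and all groups are handled alike, so a substantial shift between flat and domed lattices should survive. Off-target effects at 200 µM are possible, but the inactive analogue offers a reasonable check, and they are less likely to produce a misleading negative.

Incomplete inhibition is harder to dismiss. CK-666 reversibly holds Arp2/3 in its inactive conformation, with half-maximal inhibition of purified protein at roughly 5 to 20 µM. Your dose looks generous, but simple binding would still leave about 2 to 9 percent of activity. Your medium also contains 10% serum, whose albumin can bind small hydrophobic compounds and lower the free concentration. At only a few tens of micromolar, albumin is unlikely to soak up the whole dose. But serum also supplies growth factors and lipids that stimulate actin assembly, including the pathways that activate Arp2/3, so you could have less free inhibitor working against stronger activation.

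A clathrin lattice may need only a small patch of branched actin to help it bend, and activators are concentrated at those sites. Those patches could persist even after lamellipodia have collapsed. Curvature would then look nearly normal, and neither DMSO nor the inactive analogue would reveal why. I cannot say this will happen, but it is plausible enough to undermine a decision to stop.

I would go ahead only with two additions. Run the same three treatments in serum-free medium for the four hours, so that serum withdrawal has its own controls, and score branched actin beside the lattices in your replicas. Drop the project only if those branches have largely disappeared and curvature still barely changes.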